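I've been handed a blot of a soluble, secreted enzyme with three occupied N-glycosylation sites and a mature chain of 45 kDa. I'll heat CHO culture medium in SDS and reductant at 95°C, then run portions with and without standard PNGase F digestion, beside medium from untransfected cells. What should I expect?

Cross-reaction with medium proteins is the obvious concern, but the untransfected lane will reveal that. Could the preparation itself invent a form? It can in DNA repair sequencing, where amplification produces shortened reads, probably by mispriming, that imitate real cuts.

The blotting version is a multipass protein aggregating in heated SDS, giving a false glycoform about a quarter above its fast-running monomer. That calls for comparison with a cold, mild, unheated preparation. But it depends on hydrophobic membrane helices, and my enzyme is soluble, the kind of protein for which hot SDS routinely works.

I'll heat as usual and read the blot normally. I expect a band above 45 kDa that drops to about that size after digestion.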